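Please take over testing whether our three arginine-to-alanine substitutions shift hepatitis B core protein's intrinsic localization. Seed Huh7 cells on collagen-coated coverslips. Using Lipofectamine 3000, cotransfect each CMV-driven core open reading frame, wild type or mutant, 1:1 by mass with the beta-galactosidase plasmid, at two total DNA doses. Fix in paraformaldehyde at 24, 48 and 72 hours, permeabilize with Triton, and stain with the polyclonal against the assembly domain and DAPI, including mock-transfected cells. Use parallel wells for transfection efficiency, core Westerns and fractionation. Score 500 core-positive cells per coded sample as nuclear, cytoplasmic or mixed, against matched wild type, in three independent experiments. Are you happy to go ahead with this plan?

Core protein's location can change as it accumulates, so I first considered whether expression level could masquerade as a mutant phenotype. Newly made dimers have accessible arginine-rich tails, while at higher concentrations they assemble around RNA and bury much of that targeting information. A single snapshot could therefore mislead. Your two DNA doses, three harvest times and Westerns should reveal whether a shift simply follows abundance or time.

The cells also change over 72 hours, recovering from lipofection, dividing and becoming crowded. Mitosis temporarily removes the nuclear boundary and can redistribute core. However, matched wild type goes through the same history, and the time course should expose a difference confined to late cultures. The beta-galactosidase plasmid could compete for expression machinery, but its proportion is constant, and there is no obvious reason for it to redirect one core variant selectively.

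Detection is another possible trap, because arginine substitutions could weaken an epitope in the tail. A polyclonal against the assembly domain makes that much less likely to matter. It could still favour a particular assembly state, but denaturing Westerns of the fractions provide a check. Conversely, soluble core may leak from nuclei during fractionation, whereas fixing before Triton should largely hold it in place for imaging. Agreement between the methods would therefore be persuasive.

Finally, expressing core alone omits polymerase, pregenomic RNA and envelope proteins, which is appropriate for a question about intrinsic localization. A shift might arise through altered import, export, RNA binding or assembly, but you are asking whether one occurs, and that does not require separating those mechanisms.

I am happy to go ahead as planned. I am reasonably confident that the existing comparisons cover the main risks and would detect a substantial shift, although a subtle one could be missed with three scoring categories.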